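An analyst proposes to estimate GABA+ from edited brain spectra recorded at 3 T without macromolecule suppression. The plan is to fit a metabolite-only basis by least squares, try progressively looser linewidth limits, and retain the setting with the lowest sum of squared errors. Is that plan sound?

Looser limits cannot raise the minimum error, so this plan favours broadening. Locally,

data = GABA + macromolecules + 3.2 ppm feature + baseline + noise.

With the baseline matched,

residual = (GABA + macromolecules − fitted peak) + feature + noise.

An overwide peak makes the bracket negative at 3.2 ppm, cancelling the feature. Small error therefore cannot prove correct assignment. Such fits can also track grey matter fraction worse, for reasons not fully settled. Instead, add a 3.0 ppm macromolecule Gaussian (two protons, 14 Hz full width at half maximum), report its sum with GABA, and keep a fit whose plotted peak avoids 3.2 ppm.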